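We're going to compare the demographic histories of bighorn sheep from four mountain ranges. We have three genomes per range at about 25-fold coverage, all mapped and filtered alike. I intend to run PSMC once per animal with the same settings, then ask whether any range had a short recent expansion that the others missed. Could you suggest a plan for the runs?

Give every sheep three runs that differ only in `-p`: the default `"4+25*2+4+6"`, then `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. PSMC can produce an artificial peak in one recent interval that looks just like your short expansion. Dividing the first interval can clear it, but has also put peaks into previously smooth curves in another mammal, so include the undivided run as a precaution.

Superimpose each animal's curves, and keep the default if they match and have no spikes. If a peak depends on the pattern, leave it uninterpreted and take the curve with the least extreme isolated peaks, without penalizing rises that span several intervals. This is a practical choice with no demonstrated gain in accuracy. If a spike survives every run, inspect data quality and treat that period as unresolved unless another method supports it.

Publish your rule, each animal's pattern and the other curves. Settings alone can make animals look different, so claim a contrast between ranges only if it also appears when all the sheep share a pattern.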